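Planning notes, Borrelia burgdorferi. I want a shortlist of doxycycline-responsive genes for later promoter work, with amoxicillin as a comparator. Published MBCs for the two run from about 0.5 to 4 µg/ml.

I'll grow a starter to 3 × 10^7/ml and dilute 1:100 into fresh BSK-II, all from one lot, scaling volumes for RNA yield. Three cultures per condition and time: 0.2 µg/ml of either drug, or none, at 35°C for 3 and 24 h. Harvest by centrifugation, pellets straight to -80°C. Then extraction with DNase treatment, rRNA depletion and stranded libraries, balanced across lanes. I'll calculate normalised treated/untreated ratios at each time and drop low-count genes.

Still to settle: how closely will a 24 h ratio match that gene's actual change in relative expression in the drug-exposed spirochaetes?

Let's start with what the sequencer sees: each transcript's share of the RNA that survives into the pellet. Our ratio will track relative expression provided that RNA comes from living spirochaetes and harvesting doesn't reshape it.

Could we be reading decay in dying cells? That would give apparent responses even with no regulation, because stable transcripts would seem induced and fragile ones repressed. But damaged cells would have to supply a substantial share of the mRNA. If they supplied a tenth, even a transcript completely lost from them would fall only about 10%. We are 2.5 to 20 times below the quoted MBCs, which generally reflect days of exposure, and doxycycline is mainly bacteriostatic. Amoxicillin may deform or kill some cells, but lysed cells contribute little to a pellet. We should expect mostly living cells, growing more slowly.

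Could the untreated control drift into a different growth phase? We start at 3 × 10^5/ml, and with a doubling time of roughly 8 to 12 hours, we reach about 1 to 2.5 × 10^6/ml. That is far below stationary phase, so crowding and nutrient exhaustion won't manufacture a difference.

Then there is the spin, during which short-lived messages can change. Both arms get the same handling, so most of that cancels, and prompt harvesting should leave only small, gene-specific distortions. With no drug response, we would therefore expect ratios clustered around one.

So the 24 h ratios should match the real changes in relative expression closely, in direction and approximate size, for adequately counted genes. Changes of twofold or more are a reasonable basis for the shortlist. They will include responses to slowed growth and changes in RNA stability, which the promoter work can then separate from altered transcription. We can go ahead as planned.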